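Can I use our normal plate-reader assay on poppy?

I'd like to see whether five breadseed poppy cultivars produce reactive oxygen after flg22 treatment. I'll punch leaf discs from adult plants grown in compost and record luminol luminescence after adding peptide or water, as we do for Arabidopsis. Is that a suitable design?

Best answer: Borrowing Arabidopsis methods is the usual approach, and it can fail with poppy seedlings. Growth assays in refreshed sucrose medium make most responsive cultivars look insensitive, and luminol misses the burst in whole sucrose-grown seedlings.

You are using adult leaf discs, however, and luminol does detect poppy's flg22 response in those. Your design involves no seedling culture medium, so there is nothing to adjust. Go ahead with your normal assay, compare each cultivar with its own water-treated discs, and count a reproducible peptide-induced burst as a response.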